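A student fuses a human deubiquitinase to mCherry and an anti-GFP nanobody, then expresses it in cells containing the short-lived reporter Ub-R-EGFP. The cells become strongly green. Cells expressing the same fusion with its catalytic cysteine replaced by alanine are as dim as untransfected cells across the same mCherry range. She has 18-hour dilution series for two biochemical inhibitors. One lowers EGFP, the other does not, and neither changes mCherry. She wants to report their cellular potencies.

**Question 1. When can an assay like this hide a good inhibitor?**

It can do so when a high-affinity nanobody holds the enzyme on the reporter and the bound fusion prevents degradation without catalysis. Inhibited enzyme then leaves the cells bright. A nanobody-only control underestimates this effect, but a bright catalytically dead fusion reveals it. The remedy is one mutation that weakens binding, such as R35Q in vhhGFP4.

**Question 2. Does her construct need that change?**

It does not. Her cysteine mutant carries the same binder and is equally expressed, yet it leaves the reporter at baseline. Her signal therefore already depends on catalysis, and weakening the nanobody would only risk losing useful recruitment.

**Question 3. How should she report the compounds?**

She should express EGFP relative to untreated cells, fit a four-parameter logistic curve for the first compound, and report its IC50, with the routine counterscreen against a second deubiquitinase. She should report the other as inactive in this cellular assay over the tested range. That is plausible, since cellular potency can be hundreds of times weaker than biochemical potency.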